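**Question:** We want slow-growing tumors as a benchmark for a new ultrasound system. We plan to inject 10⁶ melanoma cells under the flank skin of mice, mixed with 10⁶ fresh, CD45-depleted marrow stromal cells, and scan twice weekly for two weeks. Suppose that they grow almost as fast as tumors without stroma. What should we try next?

**Best answer:** Your plan rests on one generous dose of living cells, which makes adding more the tempting rescue. But a cell preparation's effect needn't rise with its dose, and a weak response doesn't tell you which way to move.

Here, extra stroma could erase what little slowing you had, and you would abandon a usable benchmark. Suppression by these cells can be clear at one per ten melanoma cells, slight at equal numbers, and absent at two per melanoma cell. Nobody knows why, and results differ between labs, so check it in your mice.

Go down before changing anything else. Keep 10⁶ melanoma cells and try 10⁵ stromal cells, alongside your original mixture and tumor cells alone, with about twelve mice per group. Weigh the tumors at two weeks, and repeat the best ratio independently before using it to judge the scanner.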